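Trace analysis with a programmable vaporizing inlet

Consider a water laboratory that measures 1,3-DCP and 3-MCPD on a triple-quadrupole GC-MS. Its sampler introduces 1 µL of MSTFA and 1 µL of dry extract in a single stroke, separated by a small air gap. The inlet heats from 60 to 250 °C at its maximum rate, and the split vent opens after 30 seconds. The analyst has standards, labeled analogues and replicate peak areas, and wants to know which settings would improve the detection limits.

A derivative can form in the inlet only while reagent and analyte remain together. MSTFA boils near 130 °C, so rapid heating probably removes it prematurely, just as a constantly hot inlet does. Chloropropanols generally favor about 100 °C at constant temperature, but yields stay below half.

Programming can do better. Start at 60 °C, ramp at 2 °C/s to 250 °C, and remain splitless for 120 seconds. The slow rise allows reaction, and the long window allows transfer. Expect about half of the possible 3-MCPD response and most of the 1,3-DCP response.

Because published experience is mixed, verify this locally. Prepare a reference by heating equal volumes of standard and MSTFA at 70 °C for 60 minutes in an unpierced vial. For about four injections per program, divide raw area by reference area at equal injected amounts. Select by the limiting analyte's yield and precision, since isotope ratios conceal differences.

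Then calibrate under that program, adding labeled analogues before extraction, and check blanks and reporting-limit spikes.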